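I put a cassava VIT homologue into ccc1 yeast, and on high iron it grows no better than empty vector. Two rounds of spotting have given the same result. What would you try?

I'd run AtVIT1 in the same vector and image a GFP fusion of your protein, since poor expression or targeting is my first suspect.

- If your strain is BY4741, also retest in DY150 Δccc1 (a W303 derivative). Some VIT-like proteins rescue in DY150 but not BY4741, though this may not extend to true VITs.
- If AtVIT1 rescues and your protein is absent or stuck in the ER, recheck the clone, then try 25 °C, codon optimisation or moving any tag.
- If it reaches the vacuole, your dose may hide weak rescue. Try 1, 2, 3 and 5 mM fresh ferrous sulfate.
- If AtVIT1 also fails, check that wild type grows on those plates and that any GAL promoter gets 2% galactose without glucose.
- If your construct slows growth without added iron, use a weaker promoter.

Should it remain negative, test manganese tolerance in pmr1 yeast, or complement Arabidopsis vit1 and check embryo iron distribution by Perls staining.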